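Only a few ribosomal bases separate some freshwater bacterial genera, I read today, so a slightly misaligned reference can put a sequence in the wrong one. Trying another tree method won't reveal this, since it inherits the alignment. My takeaway is to ask what supposedly separate checks have in common.

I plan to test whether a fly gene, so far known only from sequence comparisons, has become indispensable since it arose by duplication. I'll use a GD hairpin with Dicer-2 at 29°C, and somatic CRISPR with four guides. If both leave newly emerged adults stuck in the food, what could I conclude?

My checks share their final observation, so they could be wrong together. Stuck flies are my alignment, except that I needn't have a single error: two unrelated injuries could probably look identical. I might credit a young gene with a vital role that it never acquired.

I could say only that the reagents immobilise flies, since these methods can agree where germline nulls are normal. I'll make two independent frameshifting deletions and score them in trans at 29°C, inverting the vials before eclosion. If they walk, I'll put each reagent into null and wild-type backgrounds. Protection would point to compensation, and immobility without the target would mean an artifact.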